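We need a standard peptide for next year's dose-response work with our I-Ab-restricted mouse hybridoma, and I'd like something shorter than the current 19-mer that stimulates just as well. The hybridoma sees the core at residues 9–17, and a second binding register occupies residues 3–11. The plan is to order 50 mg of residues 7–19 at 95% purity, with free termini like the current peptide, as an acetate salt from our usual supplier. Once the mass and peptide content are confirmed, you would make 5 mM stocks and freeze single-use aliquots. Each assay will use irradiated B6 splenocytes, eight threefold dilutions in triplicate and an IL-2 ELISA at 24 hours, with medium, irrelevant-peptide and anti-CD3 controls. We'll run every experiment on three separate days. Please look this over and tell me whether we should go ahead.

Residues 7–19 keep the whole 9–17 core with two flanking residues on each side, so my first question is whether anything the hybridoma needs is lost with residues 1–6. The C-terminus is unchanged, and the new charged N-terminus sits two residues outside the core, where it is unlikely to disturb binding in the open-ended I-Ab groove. That covers the charge, but could residues farther out contribute something of their own? No argument from the register positions will settle this. It has been observed experimentally that the third and fourth positions before the core can support stimulation, even when they also belong to a competing register. Without them, the dose needed can rise severalfold and the top of the curve can fall. This rests on very few epitopes, so I treat it as a real risk and not a rule.

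For us, that means keeping residues 5 and 6 unchanged. A 5–19 peptide is still four residues shorter, and it already lacks the first anchor of the 3–11 register.

My answer is to hold the bulk order and make 5–19 the intended standard. A small synthesis of both 5–19 and 7–19, titrated alongside the current peptide, will reveal any penalty. I would scale up 5–19 once it reproduces the parent's EC50 and maximum, accepting 7–19 only if it does equally well.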